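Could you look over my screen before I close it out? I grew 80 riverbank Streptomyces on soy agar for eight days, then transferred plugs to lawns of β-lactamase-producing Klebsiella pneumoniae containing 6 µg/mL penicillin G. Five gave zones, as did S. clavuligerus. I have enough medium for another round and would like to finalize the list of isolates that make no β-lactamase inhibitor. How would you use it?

Ordinarily you would repeat the screen and trust the control, but weak producers can fail every repeat at 6 µg/mL while S. clavuligerus looks excellent. Partly inhibited enzyme probably still copes with so little penicillin.

Spend your medium on matched plates at 0, 6 and 60 µg/mL, checking that the highest dose permits a confluent lawn. Clearing only at 60 suggests weaker inhibitor activity, whereas clearing at zero indicates an antibiotic. List isolates blank throughout as "not detected" under your conditions, since 60 has limited support and may still miss some.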